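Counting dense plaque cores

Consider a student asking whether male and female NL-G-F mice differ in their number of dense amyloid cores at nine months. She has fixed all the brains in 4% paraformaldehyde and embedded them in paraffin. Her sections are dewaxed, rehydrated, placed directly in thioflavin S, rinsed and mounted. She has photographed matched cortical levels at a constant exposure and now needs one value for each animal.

First check what the sections underwent and what the stain detects. Paraformaldehyde followed by formic acid can make knock-in mouse plaques look diffuse in antibody stains and obscure Aβ38, which is why such work calls for Bouin's or Davidson's fluid. These sections received neither formic acid nor antibodies, and thioflavin S without retrieval is an ordinary way to show dense cores. The student should therefore proceed with her images. Working blind to sex, she applies one threshold, divides core counts by cortical area, averages within each mouse and compares the groups.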